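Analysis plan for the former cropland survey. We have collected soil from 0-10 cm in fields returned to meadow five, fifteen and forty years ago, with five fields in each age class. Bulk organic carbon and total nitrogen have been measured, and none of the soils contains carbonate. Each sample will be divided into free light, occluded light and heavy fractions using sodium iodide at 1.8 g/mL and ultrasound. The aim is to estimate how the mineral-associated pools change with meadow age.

Heavy fractions will be dried without washing. Rinsing sodium-saturated soil mobilises organic matter, and three rinses can remove around a tenth of total soil carbon. Losses tend to be greater in carbon-rich soil and could flatten the age trend.

Beforehand, we will confirm that the iodide powder contains no detectable C or N, calibrate sonication in its solution, and agree halogen trapping with the analyst. Each final pellet will be aspirated, dried with any transfer water at about 50 °C to constant mass, weighed, ground whole and kept in a desiccator. Light fractions will be rinsed normally.

Each pool will equal measured concentration × fraction mass / starting dry soil mass. Heavy fraction mass will include the salt, which cancels its dilution of the concentration. Percentage recovery will equal 100 × summed pools / bulk content. Nitrogen distributions will be treated as provisional, since iodide separations can leave a fifth to a half unrecovered regardless of washing.

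Because few soils have been examined for washing losses, extra replicates will be washed for comparison only.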